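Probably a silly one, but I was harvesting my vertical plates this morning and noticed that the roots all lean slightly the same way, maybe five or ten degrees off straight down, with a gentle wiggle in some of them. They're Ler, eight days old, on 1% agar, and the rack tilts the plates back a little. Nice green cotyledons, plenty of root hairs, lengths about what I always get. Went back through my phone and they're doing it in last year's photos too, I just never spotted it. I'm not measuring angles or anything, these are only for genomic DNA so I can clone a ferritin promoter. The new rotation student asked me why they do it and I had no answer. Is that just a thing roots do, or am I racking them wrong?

That's just a thing roots do, and your racking is fine. The consistent lean is called skewing and the wiggle is called waving. Ler is known for skewing more than Col-0, so five or ten degrees is unremarkable.

For your student, the explanation is that a growing root tip twists and circles slightly as it elongates. That twist has a preferred handedness, linked to the arrangement of microtubules and cellulose in the elongating cells, so roots on a surface all drift the same way. Tilting the plate back also means gravity keeps steering the tip into agar it can't easily penetrate. The tip catches, bends aside and corrects downward again, which is thought to produce the waves.

If they'd like to see it properly, grow a spare plate on 1.5% agar, tilted back about 45 degrees, and the waves should be much stronger. None of this affects your DNA, so carry on with the prep.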